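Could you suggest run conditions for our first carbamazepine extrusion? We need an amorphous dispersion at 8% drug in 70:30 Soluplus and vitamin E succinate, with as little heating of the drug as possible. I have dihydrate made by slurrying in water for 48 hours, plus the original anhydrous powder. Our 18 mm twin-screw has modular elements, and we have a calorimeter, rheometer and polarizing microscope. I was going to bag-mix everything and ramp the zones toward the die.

Keep the drug out of the bag. The dihydrate becomes disordered as it loses water at 40–80 °C, then recrystallizes around 85–90 °C, before a warming blend is fluid enough to take it up. What matters most is delivering it into premelted, cooled carrier and kneading immediately.

1. Scan your batch by calorimetry. Look for dehydration followed by a recrystallization exotherm, which suggests a disordered intermediate. Diffraction alone cannot tell you this, and direct conversion to crystalline anhydrate offers no benefit.

2. Feed only polymer and plasticizer at the throat. Melt them at 140 °C through two kneading blocks.

3. Set the drug port, later zones and die to 60 °C. Probe the arriving melt, which may be 5–10 °C hotter. Use rheology and torque to adjust the plasticizer for roughly 1,000–10,000 Pa·s. Do not rely on released water to soften it.

4. Keep the drug fully hydrated, since anhydrous crystals act as seeds, and meter it from a second feeder. Its rate is dry throughput × drug fraction / (1 − hydrate water fraction). At 6 g/min and 13.2% water, that is 6 × 0.08 / 0.868 = 0.55 g/min, alongside 5.52 g/min of carrier.

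5. Put a 90° kneading block immediately after the port, followed by long-pitch conveying elements. Start at 200 rpm, with about one minute from port to die.

6. Repeat with anhydrous drug at 0.48 g/min to confirm the benefit. Examine both products under polarized light, which catches crystals that diffraction and calorimetry miss. If any remain, mix earlier and harder or reduce loading before adding heat.

Treat these as starting settings, because the separate effects of kneading angle, position and speed are unknown. Expect crystals if you push loading toward a quarter. You will also need to measure residual water, dissolution and storage stability.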